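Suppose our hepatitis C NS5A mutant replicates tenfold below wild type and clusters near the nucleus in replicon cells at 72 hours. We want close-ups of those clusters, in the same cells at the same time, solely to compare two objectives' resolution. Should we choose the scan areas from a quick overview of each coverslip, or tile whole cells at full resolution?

Best answer: You have a specimen that is both less active and differently arranged, and reduced activity can sometimes produce a rearrangement unaided. That misleads people when they attribute the pattern to the altered part. Anyone claiming a specific NS5A defect should check it in replicons beside unrelated, equally impaired mutants, since plasmid results can differ and labs' findings are mixed.

You, though, are comparing lenses. Even if low replication accounts for every cluster, both objectives will be looking at the same objects, and their ranking can't change. Use the overview, which saves time and bleaching. Mark well-stained clusters and scan each with both objectives, alternating which goes first. No additional mutants are needed.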